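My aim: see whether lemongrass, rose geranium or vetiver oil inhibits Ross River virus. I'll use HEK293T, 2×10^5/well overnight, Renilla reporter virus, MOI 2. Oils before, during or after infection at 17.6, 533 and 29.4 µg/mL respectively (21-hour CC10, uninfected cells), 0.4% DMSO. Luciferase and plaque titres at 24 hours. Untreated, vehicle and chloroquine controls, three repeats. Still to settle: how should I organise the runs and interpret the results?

Renilla signal reports viral gene expression in the cells, while plaque titres measure infectious virus released. At MOI 2, roughly 86% of cells are nominally infected at the outset, so the readouts mostly reflect the first round of infection, and the timing of treatment indicates which stage is affected.

Both readouts also need living cells, so could an oil look antiviral by killing infected ones? The doses cost about 10% viability over 21 hours, close to the longest exposure here, and that loss would shift a titre by only about 0.05 log. Infection might add some sensitivity, but cell loss alone would have to remove roughly half the monolayer relative to infected vehicle wells to halve the signal, and 90% to give a one-log drop. That is a long way from a CC10 and would be obvious on the routine look before harvest. The doses are reasonable as they stand.

Run three independent experiments on separate days, each containing every oil and timing in replicate wells, with untreated, 0.4% DMSO and chloroquine controls. For pretreatment, wash the oil off before infection. For co-treatment, remove it with the inoculum. For post-treatment, add it after the inoculum is removed and leave it until harvest. At 24 hours, take supernatant for plaques and lyse the same wells for luciferase. Normalise to the matching vehicle and analyse log values, with each experiment as one replicate.

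A reproducible fall of severalfold in both readouts, with chloroquine working and vehicle resembling untreated cells, indicates inhibition, whereas 10-20% does not. Activity with pretreatment suggests reduced cell susceptibility, activity during infection suggests an effect on virions or entry, and activity afterwards suggests a post-entry step. Lower titres with unchanged luciferase point to assembly or release. Any ranking compares the oils at equally tolerated doses, since their concentrations differ.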